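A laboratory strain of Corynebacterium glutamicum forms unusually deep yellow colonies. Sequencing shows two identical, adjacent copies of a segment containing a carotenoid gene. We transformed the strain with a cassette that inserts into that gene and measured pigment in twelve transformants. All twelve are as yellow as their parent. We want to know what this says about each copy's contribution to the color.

Start with how a transformant reaches the plate. The cassette must recombine with one copy, and that cell must then survive selection and form a colony. Identical target sequences do not guarantee equal odds for this whole process.

Let q be the share of recoverable clones disrupted in a given copy. The chance that n independent clones all miss it is (1 − q)^n. For twelve clones, that is negligible if q is one half, but about 89% if q is 1%. Twelve yellow transformants can therefore arise either because both copies are individually dispensable or because the important one was never hit.

Pigment cannot separate these explanations, so you must locate every insertion. The copies differ in what precedes them. Pair a primer beyond the insertion site with one upstream of the duplication for the first copy, or one across the junction for the second. See which product changes size, and confirm that the duplication remains. Use separate transformations, because siblings do not increase n.

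If one copy is never hit, setting (1 − q)^n equal to 0.05 gives the 95% upper bound, q = 1 − 0.05^(1/n), or 22% for twelve clones. Solving for n instead gives the screening effort for 95% confidence, ln(0.05)/ln(1 − q), or 299 clones at 1%. Since q could be zero, change approach. A homology arm specific to the missing position is reasonable but unproven, so map those clones too.

Different surroundings also allow different expression. Two equivalent copies predict about twice the single-copy transcript level. Measure it, and inspect the junction for a strongly transcribed gene pointing into the second copy without a terminator. Compare promoterless, native-promoter and junction-plus-promoter reporters, checking growth because burden distorts ratios.

Excess transcript and a stronger junction signal implicate the second copy, but only its disruption can prove it necessary. Failure to recover that mutant does not establish lethality. If you obtain both mutants, compare their pigment directly.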